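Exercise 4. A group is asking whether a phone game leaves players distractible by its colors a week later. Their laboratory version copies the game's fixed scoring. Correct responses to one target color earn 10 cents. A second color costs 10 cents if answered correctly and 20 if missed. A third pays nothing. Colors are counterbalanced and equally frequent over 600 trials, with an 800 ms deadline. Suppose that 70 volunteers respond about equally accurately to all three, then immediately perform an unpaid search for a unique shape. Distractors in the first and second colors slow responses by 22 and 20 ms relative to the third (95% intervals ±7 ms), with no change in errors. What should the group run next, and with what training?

Start with what a correct response is worth. For the first color it gains 10 cents, and for the second it saves 10 cents, since the player loses 10 instead of 20. For the third it changes nothing. The two consequential colors slow search by similar amounts, both clearly above zero, but only immediately after training. The group's question concerns a week later, so the natural next step is the same training with a delayed test.

What could make that the wrong experiment? The most tempting objection is the scoring. Because both colors offer the same advantage for responding correctly, the 20 ms effect might reflect the value of avoiding a larger loss rather than any pull of loss itself. That would matter if the group were claiming that punishment and reward capture attention alike. But they are asking what this game does to its players, and the game contains that very contingency. Changing the payoffs would make the experiment less faithful to their question.

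Other explanations have little to stand on. Counterbalancing handles differences in color salience, while equal frequency and similar accuracy argue against unequal practice. Unchanged search errors make a trade of speed for accuracy unlikely. The third color was also a target, so the comparison already allows for merely having searched for a color.

One concern does affect the design. The unpaid search presents the colors without consequences, which may weaken the learning. If the same volunteers returned and showed nothing, forgetting would be entangled with the effects of that first test. The effect may also shrink over a week. With 70 people giving a margin of 7 ms, a surviving effect of 10 ms would be detected about four times in five.

The group should train fresh volunteers with the same 600 trials, deadline and scoring, and give the unpaid search for the first time seven days later, comparing each consequential color with the third. Recruiting about 100 would allow for shrinkage and dropouts. I am confident that this is the right experiment, though much less sure that the distraction will last.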